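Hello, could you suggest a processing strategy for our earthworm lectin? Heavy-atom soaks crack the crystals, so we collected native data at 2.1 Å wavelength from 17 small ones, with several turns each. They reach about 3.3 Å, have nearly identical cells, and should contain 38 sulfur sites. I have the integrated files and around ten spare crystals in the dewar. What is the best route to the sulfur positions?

Most people would run AIMLESS, see little anomalous signal, and start discarding crystals. Yet scaling residuals alone can mask sulfur's roughly 1% differences. Instead, put all 17 data sets, unmerged and on common indexing, into phenix.scale_and_merge, leaving Friedel mates distinct. It scales locally and weights for anomalous signal. Search that output with SHELXC and SHELXD, and try your usual merge alongside, as the advantage is not broadly established. Use the spares only if the signal stays weak, building multiplicity into the hundreds and overall I/σ well past 100.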